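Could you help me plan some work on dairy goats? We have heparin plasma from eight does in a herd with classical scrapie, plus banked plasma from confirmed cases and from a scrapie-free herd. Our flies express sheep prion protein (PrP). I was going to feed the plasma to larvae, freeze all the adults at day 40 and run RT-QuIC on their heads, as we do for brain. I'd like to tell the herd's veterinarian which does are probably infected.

A quick set of negative plates could label infected does as healthy. In PrP flies, infected brain yields both seeding and illness, whereas infected blood can yield illness alone. Keep your flies alive to measure climbing and survival, and don't let negative head RT-QuIC override those results.

Start by calibrating. Support comes from a few deer and sheep donors, so goats are an extension you must check. Use several banked positives and negatives to choose a follow-up period and minimum slope difference, then try that locked rule on different, blinded samples.

For every run, proceed as follows.

1. Set up PrP flies and non-PrP flies with an identical driver. Give both the test plasmas, buffer, negative plasma and confirmed-case plasma, matching heparin and storage. Brain-spiked plasma cannot replace the last control.
2. Apply 250 microlitres of plasma, diluted 1:100 in buffered saline, to food holding third-instar larvae. House emerging adults on clean food at 25 °C.
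3. Assess three groups of 15 same-age, mated females per treatment at successive ages. At a set time after tapping down, count flies in marked upper and lower zones. Calculate (N + top − bottom)/(2N), where N is all flies, and fit each vial's slope against age.
4. Note deaths three times weekly and compare against negative plasma by log-rank test.
5. Call a doe presumptively positive if her plasma significantly steepens decline relative to negative plasma in PrP flies only. Earlier death reinforces this. If neither genotype responds, write "not detected". Rerun if both suffer, controls fail, or climbing and survival disagree.
6. Rear spare flies to harvest at day 40. For positives, feed their head homogenates to new PrP larvae. Impairment should pass on from PrP heads but not from non-PrP heads, your carryover control.

Finally, confirm positives in the goats' own material, since the transferable toxicity hasn't been proved to be prions. Amplification assays directly on their blood may still work.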